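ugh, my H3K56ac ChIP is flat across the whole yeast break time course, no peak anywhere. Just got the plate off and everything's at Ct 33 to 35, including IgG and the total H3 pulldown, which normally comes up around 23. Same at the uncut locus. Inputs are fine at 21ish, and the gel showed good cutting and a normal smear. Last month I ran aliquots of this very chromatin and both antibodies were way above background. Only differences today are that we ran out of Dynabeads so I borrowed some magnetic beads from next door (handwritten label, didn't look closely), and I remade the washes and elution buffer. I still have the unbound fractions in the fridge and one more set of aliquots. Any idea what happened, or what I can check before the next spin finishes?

I'd bet on the borrowed beads. Losing even H3 from proven chromatin means capture or recovery failed, so this plate says nothing about H3K56ac. Keep the unbound fractions and any used beads, and leave your last aliquots frozen.

1. The beads may not bind your antibodies. Ask next door now whether they are protein A/G, or something like streptavidin, anti-mouse or DNA cleanup beads.
2. The elution buffer may be wrong. For the usual recipe, check for 1% SDS and fresh 100 mM bicarbonate, and shake it to see that it foams. If it's suspect, re-elute the used beads in a correct batch for 15 minutes at 65 °C.
3. A wash may have stripped the complexes. Check pH with a strip, and look for an undiluted stock or excess SDS (normally 0.1%, with at most 500 mM NaCl).

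If the label doesn't settle it, add 20 to 30 µl of known protein A/G beads to the H3 unbound fraction, rotate for two hours at 4 °C, and use trusted buffers. If you prebound the antibody and washed the beads, add fresh antibody too. Getting H3 back near Ct 23 means you can probably rescue the other fractions the same way. Only use the last aliquots once that control works.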